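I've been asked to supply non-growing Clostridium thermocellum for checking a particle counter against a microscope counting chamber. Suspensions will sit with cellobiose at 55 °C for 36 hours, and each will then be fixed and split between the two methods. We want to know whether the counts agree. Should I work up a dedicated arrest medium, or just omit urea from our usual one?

Cell numbers drifting between measurements would be the usual fear, but both counts use the same fixed sample. I do notice that I'd be thinning a diet, which can make organisms underperform despite available food. Worm larvae can arrest on slightly diluted heat-killed bacteria, probably for want of heat-sensitive nutrients. Without urea, my organism stalls after about a day with half its cellobiose left, possibly for lack of ammonium, so long fermentation assays use sulfur limitation.

That error requires a measurement that depends on cells doing something, and mine need only be particles. However little they ferment, both methods receive the same suspension. I'll omit urea, fix at 36 hours and count.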